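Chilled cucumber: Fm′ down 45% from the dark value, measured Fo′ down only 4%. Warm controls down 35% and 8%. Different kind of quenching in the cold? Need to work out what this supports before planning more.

Possibly, but first rule out an overestimated Fo′. Assuming a dark Fv/Fm of 0.80, ordinary antenna quenching predicts an Fo′ drop of about 14% in your chilled leaves and 10% in controls. The controls fit reasonably well, while the chilled leaves don't. Check this across replicates using each leaf's own values: predicted Fo′ = Fo/(Fv/Fm + Fo/Fm′). This can overpredict the drop, since it ignores PSI fluorescence and quenching may normally be weaker in open centres.

I'd consider four explanations, in this order:

1. Far-red isn't fully reopening PSII. Cold slows reoxidation, and chilling in the light damages cucumber PSI, which the method relies on. Compare 5, 10 and 20 seconds at two intensities. A lower Fo′ with stronger far-red at the same duration points to this.
2. The dark reference is mismatched. Fo and Fm taken before cooling may not apply afterwards, so record them at the measurement temperature without moving the clip.
3. Built-in far-red may brighten the measuring light, inflating Fo′ in both groups. Toggle each intensity on an inert fluorescent standard and divide Fo′ by the on/off ratio.
4. There is reaction centre quenching, which lowers Fm′ with little effect on Fo′. This becomes plausible if the gap survives these checks, although photoinhibition can look similar.

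Start with the far-red tests, then follow 30 to 60 minutes of warm, dark recovery. Recovery within minutes favours reversible quenching, while persistently low Fv/Fm with raised Fo suggests damage. During early recovery, with centres reopened, regress each leaf's Fm/F′ − 1 on Fm/Fm′ − 1, reading F′ just before each pulse. The slope estimates the open-to-closed quenching ratio without Fo′.

For now, your data support stronger non-photochemical quenching in the cold (NPQ about 0.82 versus 0.54), but don't establish a different mechanism.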